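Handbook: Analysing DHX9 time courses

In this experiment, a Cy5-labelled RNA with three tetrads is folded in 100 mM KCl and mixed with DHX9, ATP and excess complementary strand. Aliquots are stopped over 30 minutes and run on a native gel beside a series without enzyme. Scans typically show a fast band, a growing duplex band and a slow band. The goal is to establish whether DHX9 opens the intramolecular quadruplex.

Measure intramolecular unfolding from the loss of the intramolecular band, expressed as a fraction of its lane. An intermolecular quadruplex gives the same duplex and can supply all of it while the monomer stays folded.

1. Run folded RNA alone, a duplex marker and lithium-annealed RNA to identify the bands. Monomer (M) usually runs fastest, followed by duplex (D) and intermolecular quadruplex (H). H appears without protein and should weaken in lithium.
2. Divide each band by the total M + D + H, adding any other RNA species to that total. Do this for every lane, because omitting H makes the monomer seem to shrink whenever H becomes duplex.
3. Plot the resulting fractions, m, d and h, against time to see which fold feeds the product.
4. Calculate U(t) = 1 − m(t)/m(0), which gives the net share of monomer lost.
5. Check across replicates that m falls further with DHX9 than without, since the trap can capture RNA unaided. If m is flat, record "no detectable intramolecular unfolding", however strong the duplex becomes.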